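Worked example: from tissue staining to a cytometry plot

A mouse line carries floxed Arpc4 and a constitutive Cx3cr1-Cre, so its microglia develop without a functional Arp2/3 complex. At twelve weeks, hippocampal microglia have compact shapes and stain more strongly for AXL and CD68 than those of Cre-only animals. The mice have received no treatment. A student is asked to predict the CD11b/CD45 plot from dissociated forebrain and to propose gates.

A quick sketch of one population growing brighter on both axes would probably misplace these cells. It borrows from inflammation, whereas developmental Arp2/3 loss can raise activation proteins while lowering identity markers in only some cells. The better prediction keeps the mutants CD45-low, with one population resembling controls and a second markedly dimmer for CD11b.

To test it, begin with viable CD45-positive singlets lacking CD3, CD19, Ly6C and Ly6G. Examine every level of CD11b, with a fluorescence-minus-one control marking background. Neither P2RY12 nor TMEM119 should be required, as they can fade too. Where two populations resolve, give each mouse's low/(low + high) fraction and the intensities of both markers in each gate.

Then return to the hippocampal sections. Check IBA1 against nuclear PU.1 in each genotype, and score CD11b within the validated reference population. Most cells may lack detectable staining, although that does not predict the fraction seen by flow.

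The prediction has a narrow experimental basis, and a modest CD45 increase is still possible. Direct comparison with the Cre-only animals checks both points.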